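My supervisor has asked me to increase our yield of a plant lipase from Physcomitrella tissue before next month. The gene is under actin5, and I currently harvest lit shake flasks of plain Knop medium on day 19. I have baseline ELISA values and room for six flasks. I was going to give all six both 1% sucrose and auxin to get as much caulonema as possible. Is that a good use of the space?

Nineteen days in 1% sucrose is long enough to lose nearly all your lipase, even if week one looks fine. Glucose carries that risk too, without a worthwhile gain in growth. More caulonema need not mean more protein, because sugar tends to depress production while auxin boosts it.

Keep all six flasks sugar-free and add 10 µM 1-naphthaleneacetic acid to three. Track lipase per gram times fresh weight until day 19, and pick the highest total. This advice draws on one line making one protein, so you could later test sucrose against full-length sugar-free controls.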